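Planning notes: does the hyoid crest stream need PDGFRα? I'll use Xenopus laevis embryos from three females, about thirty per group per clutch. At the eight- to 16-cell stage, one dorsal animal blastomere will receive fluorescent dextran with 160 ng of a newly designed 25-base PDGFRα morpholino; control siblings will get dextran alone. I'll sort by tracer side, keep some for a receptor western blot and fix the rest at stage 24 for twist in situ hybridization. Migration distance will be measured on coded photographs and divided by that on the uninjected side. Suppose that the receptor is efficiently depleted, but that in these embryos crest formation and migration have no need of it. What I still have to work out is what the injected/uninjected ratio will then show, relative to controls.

Let's start with what the ratio responds to. It measures how far twist-positive cells extend, so it falls if crest cells die, divide less, develop late or meet damaged surroundings. If the injection were harmless and the receptor dispensable, we would get about one in both groups.

Now we check the dose. Our 160 ng is about 19 picomoles, entering a blastomere of roughly 50 to 100 nanolitres, which gives roughly 200 to 400 micromolar. Usual doses are a few to a few tens of nanograms, often spread over much more cytoplasm. With an untested sequence at this level, toxicity and binding to unintended transcripts are likely.

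Would our comparisons cancel that? Dextran controls for the needle and tracer, but neither those siblings nor the uninjected side carry the morpholino burden. The western confirms depletion without telling us what caused a defect.

We should therefore expect a ratio below the control value of about one, probably with shortened or faint streams, even though PDGFRα is unnecessary. Before interpreting it, we should titrate from roughly 2 to 20 ng to find the lowest depleting dose, include a dose-matched mismatch morpholino, and check cell death. Any remaining defect needs rescue with morpholino-resistant receptor mRNA.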